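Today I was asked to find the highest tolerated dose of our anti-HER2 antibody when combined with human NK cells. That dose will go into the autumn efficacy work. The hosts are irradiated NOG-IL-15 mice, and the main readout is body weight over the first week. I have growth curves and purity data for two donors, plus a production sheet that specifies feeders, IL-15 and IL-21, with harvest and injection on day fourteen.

My dose limit will only mean something if the cells alone leave weight unchanged. Coming straight out of those cytokines, they may not. Highly activated NK cells can make irradiated mice lose weight in a day or two, drastically with certain donors. I could blame the antibody and carry too low a dose forward. Better T-cell depletion would only address later graft-versus-host disease, and rinsing the harvest won't switch activation off. The cells need time without cytokines.

I'll use a first expansion of about two weeks, since thawed, re-expanded cells engraft less well, and I'll grow more than I need. Counting injection as day 0, I'll irradiate at 0.9 Gy on day −4, because this strain handles 1.5 Gy badly.

On day −2, I'll stain a sample, wash the remainder and plate at a million per mL in RPMI with 10% serum. Neither that medium nor any top-up gets cytokines. On day 0, I want lower CD69 with unchanged viability, CD16, NKp46 and NKG2D. Then I'll wash and give a single intravenous dose of ten million, leaving the transgene to keep them alive. I'll weigh before dosing and every day, under our approved endpoints.

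I can't assume this works for both donors, as the evidence is slim and the best duration is unknown. Each gets an irradiated pilot first. Passing means stable weight, minimal human IFN-γ in plasma, and human CD45⁺CD56⁺ cells still present around week three. If activation or weight loss lingers, I'll try four days of rest or replace the donor.

Only then will I escalate the antibody, with and without cells, alongside untreated and NK-only mice. For the autumn, I'll request IL-15 transgenic hosts lacking Fcγ receptors if we must separate human NK activity from that of mouse myeloid cells.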